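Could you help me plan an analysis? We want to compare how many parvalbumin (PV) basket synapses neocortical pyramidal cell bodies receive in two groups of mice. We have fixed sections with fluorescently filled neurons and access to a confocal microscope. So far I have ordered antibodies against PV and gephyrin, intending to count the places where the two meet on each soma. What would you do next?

Order VGAT and GABA-A receptor α1 antibodies too. Gephyrin goes undetected at up to roughly a third of true somatic inhibitory synapses, especially smaller ones, so your plan would miss synapses and could confuse altered gephyrin with altered number. First find PV/VGAT boutons touching each soma, keeping gephyrin out of view. Next, count those with α1 at the interface. Finally, score gephyrin and compare that fraction separately between groups. Reports from different labs conflict, so verify a sample of gephyrin-negative contacts by electron microscopy in your preparation.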